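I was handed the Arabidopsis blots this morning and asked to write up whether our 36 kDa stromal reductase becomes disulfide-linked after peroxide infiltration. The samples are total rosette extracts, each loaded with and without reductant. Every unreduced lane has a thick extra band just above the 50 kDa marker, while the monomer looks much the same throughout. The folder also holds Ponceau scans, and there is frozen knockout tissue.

I am tempted to write "complex," but the Rubisco large subunit runs right there, and leaving out reductant can raise its nonspecific signal. Disappearance on reduction therefore settles nothing, and the steady monomer favors background. I will lay the blot over the Ponceau scan to compare position and shape. Since little evidence says which antibodies behave this way, I also need the knockout, run unreduced. If the band remains, it is not our reductase. Until then, I will write "possibly nonspecific Rubisco signal," leaving open whether the reductase has disulfides.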